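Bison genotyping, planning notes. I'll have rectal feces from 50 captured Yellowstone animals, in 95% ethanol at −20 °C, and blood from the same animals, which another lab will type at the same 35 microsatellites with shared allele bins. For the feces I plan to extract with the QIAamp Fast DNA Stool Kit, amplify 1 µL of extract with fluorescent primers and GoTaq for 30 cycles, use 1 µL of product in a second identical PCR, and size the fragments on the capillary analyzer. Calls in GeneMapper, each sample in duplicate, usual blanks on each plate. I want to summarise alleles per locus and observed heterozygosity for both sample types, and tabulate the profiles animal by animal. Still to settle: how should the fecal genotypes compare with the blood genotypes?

Reamplifying means opening tubes of product, so stray DNA could get 60 cycles too. To distort the comparison, though, it would have to compete with the animal's own DNA and recur in both duplicates while sparing the blanks. Rectal collection largely excludes mixing between animals, and the independently typed blood would expose foreign alleles, so contamination is unlikely to matter here.

The fecal profiles should largely match the blood profiles animal by animal, with the same or nearly the same alleles per locus. Observed heterozygosity should be similar or somewhat lower, since any mismatches will mostly be a missing allele at a weakly amplifying locus. The paired table will identify those loci.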